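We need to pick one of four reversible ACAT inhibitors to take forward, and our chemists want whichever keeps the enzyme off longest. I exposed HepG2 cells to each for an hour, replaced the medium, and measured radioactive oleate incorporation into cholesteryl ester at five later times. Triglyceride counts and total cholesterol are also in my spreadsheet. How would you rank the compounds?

Most people would normalize to triglyceride and compare recovery times. However, inhibition leaves extra cholesterol near ACAT, driving an esterification burst after washout that neither triglyceride nor total cholesterol corrects. Your ranking could be wrong.

Repeat the washouts, lyse in CHAPS with KCl, and add 10 µL lysate to 100 µL micelles containing 11.1 mM phosphatidylcholine, 9.3 mM taurocholate and excess cholesterol (1.8 mM). Measure ester formation from labeled oleoyl-CoA, then rank by how slowly activity per milligram approaches vehicle. Include unwashed cells for every compound to verify that inhibition survives dilution.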